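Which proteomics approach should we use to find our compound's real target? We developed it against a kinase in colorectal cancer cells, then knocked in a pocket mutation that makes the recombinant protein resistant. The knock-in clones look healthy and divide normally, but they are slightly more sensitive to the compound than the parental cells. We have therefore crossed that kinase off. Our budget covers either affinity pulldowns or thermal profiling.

Hold off on both, because you have not excluded your kinase. Resistance mutations at the gatekeeper often reduce activity. Cells can look healthy with half the activity, apparently because another kinase takes up the work. If your compound inhibits that one too, the clones can become more sensitive.

Compare how well equal amounts of your two recombinant proteins phosphorylate a separate substrate without drug. Don't substitute an ATP consumption assay, which also counts autophosphorylation. Then test the compound against paralogs and pathway kinases your cells express.

Now replate parent and clones with your compound, a selective inhibitor of the likeliest backup, and a second target inhibitor that spares the backup and that the mutant resists. Include an unrelated drug. Calculate mutant-to-parent EC50 ratios, with confidence intervals from log ratios across independent runs.

If only compounds that hit the backup give ratios below one, your comparison is probably confounded, although that does not prove on-target action. Support for this explanation is still narrow, so see whether restoring full kinase activity removes the extra sensitivity before spending the budget.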